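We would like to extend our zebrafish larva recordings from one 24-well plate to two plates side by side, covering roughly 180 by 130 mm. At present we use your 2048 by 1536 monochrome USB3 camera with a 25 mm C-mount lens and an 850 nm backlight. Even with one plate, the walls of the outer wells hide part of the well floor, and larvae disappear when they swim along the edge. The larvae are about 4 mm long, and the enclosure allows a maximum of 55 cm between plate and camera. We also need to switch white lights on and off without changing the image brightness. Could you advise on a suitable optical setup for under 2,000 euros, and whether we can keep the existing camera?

Keep the camera, and add a large Fresnel lens just above the plates. You will have about 20 pixels per 2 mm, or 40 along each larva, which is ample for tracking. The walls hide larvae because the outer wells are viewed obliquely, and a Fresnel lens with the camera at its focal point lets you look straight down every well.

Allow roughly 500 to 900 euros for the following:

- Choose an acrylic Fresnel lens at least 220 by 170 mm, with a focal length near 450 mm. Mount it flat, 10 to 20 mm above the plates, grooves facing the camera.
- Use a 16 mm infrared-corrected lens at about f/5.6. Assuming a 1/1.8 inch sensor (check yours), this covers about 200 by 150 mm, whereas your 25 mm would crop the plates.
- Fit an 850 nm bandpass filter, fix exposure and gain, and use white LEDs, which emit almost no infrared.
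- Make sure the diffuse backlight extends beyond both plates.

Adjust the camera height until the corner wells look concentric, then focus under infrared and recalibrate. If dark rims remain, the meniscus is the likely cause, so fill the wells until the surface is flat.

If the Fresnel grooves disturb detection, use shallow wells with sloping walls instead. A conventional telecentric lens this wide would exceed your budget.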